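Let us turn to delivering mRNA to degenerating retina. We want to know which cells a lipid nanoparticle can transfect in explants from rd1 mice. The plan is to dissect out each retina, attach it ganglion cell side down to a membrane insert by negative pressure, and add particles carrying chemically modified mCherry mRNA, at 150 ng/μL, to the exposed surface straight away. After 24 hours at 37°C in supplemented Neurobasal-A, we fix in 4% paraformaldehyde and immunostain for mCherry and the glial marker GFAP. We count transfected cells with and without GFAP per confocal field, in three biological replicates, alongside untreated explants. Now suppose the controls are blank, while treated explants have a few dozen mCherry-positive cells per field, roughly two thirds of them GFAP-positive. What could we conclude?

Your blank controls make autofluorescence and nonspecific staining unlikely, and mCherry must be translated to be detected, so the signal indicates functional delivery.

One question is which glia you are counting, since GFAP marks both astrocytes and the reactive Müller cells expected in rd1 retina. Astrocytes lie at the ganglion cell surface, against your membrane, whereas Müller cells reach the exposed side. Astrocytes are therefore unlikely to explain most double-positive cells. Radial mCherry-filled profiles with cell bodies in the inner nuclear layer would confirm this in your existing stacks.

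Access also shapes the proportions. You are dosing the outer surface, where rd1 mice lose most rods within the first few weeks, leaving Müller processes well exposed. That limits claims about intrinsic cell preference or intravitreal delivery, but it does not undermine your question of which cells can be transfected.

You can conclude that the particles deliver translatable mRNA to rd1 explants within 24 hours, and that about two thirds of the detectably transfected cells are GFAP-positive glia, most likely Müller cells. The remaining third need other markers, as they could include neurons, microglia or Müller cells with little GFAP.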